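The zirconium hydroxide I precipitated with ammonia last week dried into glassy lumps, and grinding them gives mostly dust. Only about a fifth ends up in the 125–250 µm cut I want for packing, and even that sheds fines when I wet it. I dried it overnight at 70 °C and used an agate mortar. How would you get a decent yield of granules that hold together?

I'd wet the lumps before sizing them, then crush in stages and sieve wet. Glassy zirconium hydroxide holds drying stresses and cracks when water enters, so dry-sieved grains break up again. Cover the lumps with water, leave them overnight, and work with the pieces that survive.

Most of your dust probably comes from grinding material that was already small enough. Crack a little at a time by pressing or tapping the pestle, without rubbing. After every few strokes, wash it through stacked 250 and 125 µm sieves and return only the oversize. Then swirl the product in water and decant until it runs clear. Getting around half into the cut would be good going.

If the grains remain weak, the likely causes are leftover ammonium salts and fast drying. Wash the next gel until the conductivity is low and steady, press it into an even cake, and dry it over several days at room temperature to 40 °C. Avoid calcining for strength, since that costs capacity.

Should that fail, freeze the wet gel and thaw it, which gives sandy, easily filtered grains, although they may run small. Binding the dust in polyacrylonitrile beads also works, at some cost in capacity and speed.

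Before packing, shake a pinch in your feed and then your regenerant to check that it survives both.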